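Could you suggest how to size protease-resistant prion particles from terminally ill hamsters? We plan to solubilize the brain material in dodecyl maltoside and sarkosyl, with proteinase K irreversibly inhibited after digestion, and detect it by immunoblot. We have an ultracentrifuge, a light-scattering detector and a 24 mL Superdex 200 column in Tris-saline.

Continued digestion would be the usual concern, but your inhibitor takes care of that. I'm more interested in the sample containing a solubilizer that the column buffer lacks. A column reports size only if nothing clings to it. Sticky particles can outrun their solubilizer, lodge on the packing and wait for it to catch up, so that they emerge late and look small.

Your prions could therefore peak near BSA and pass for dimers to tetramers, probably because trailing micelles of about 70 kDa release them from the matrix. Those micelles can also dominate light scattering and appear to confirm the size. Yet late-disease particles mostly sediment at hundreds of kilodaltons to megadaltons, although small oligomers can predominate early in infection.

Labs have had mixed results, so test your own preparation, with sedimentation as the main measurement. Run sucrose or iodixanol velocity gradients alongside monomer and size standards, including one gradient with detergent. Match the sample's density to the top of the gradient to prevent reaggregation at an interface. True small oligomers will stay near the top. If you also use the column, inject a detergent blank and sediment both the load and the peak. Where the methods disagree, report the sedimentation bound, with the source, disease stage and standards.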